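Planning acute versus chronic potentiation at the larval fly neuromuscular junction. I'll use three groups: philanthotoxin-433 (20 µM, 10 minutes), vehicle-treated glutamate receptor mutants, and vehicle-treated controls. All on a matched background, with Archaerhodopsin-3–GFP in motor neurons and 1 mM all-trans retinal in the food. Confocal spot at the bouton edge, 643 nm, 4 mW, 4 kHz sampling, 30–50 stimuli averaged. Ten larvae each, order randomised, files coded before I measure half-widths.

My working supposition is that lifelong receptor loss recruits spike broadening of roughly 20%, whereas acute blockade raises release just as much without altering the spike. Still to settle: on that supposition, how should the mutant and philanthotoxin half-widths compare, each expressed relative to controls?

The direct expectation is a mutant half-width about 1.2 times control and a philanthotoxin half-width about 1.0 times control. Equal increases in release need not mean equal waveforms, since the acute route could work through calcium channels or the releasable pool with no change in the spike.

Could Archaerhodopsin itself stop the terminals compensating? It is a proton pump, so it can shift voltage and pH when lit. To erase the predicted difference, though, it would have to prevent or reverse the broadening in the mutants. That adaptation develops over days of larval life, when the pump is largely idle, and the ten minutes of toxin treatment also precede imaging. Strong illumination comes only during recording, at one small spot. Any general effect of sensor expression or retinal on spike shape is shared by all three groups and should largely cancel in the ratios. A selective block of homeostasis would need some further mechanism, and nothing here suggests one, so the prediction is unchanged.

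As for the size of the readout, taking a rough control optical half-width of 2 ms, mutants would come out near 2.4 ms and toxin-treated terminals near 2 ms. Sampling at 4 kHz gives a point every 0.25 ms, or about eight across the control half-width. Interpolating the half-height crossings on averages of 30–50 stimuli should resolve a shift of that size. Each larva will contribute one mean value, divided by the control group mean.

On the working supposition, **mutant half-widths should be about 120% of control and philanthotoxin half-widths about 100%**. The mutant spike will be roughly a fifth broader than the acutely blocked one, even though release is potentiated equally in both.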